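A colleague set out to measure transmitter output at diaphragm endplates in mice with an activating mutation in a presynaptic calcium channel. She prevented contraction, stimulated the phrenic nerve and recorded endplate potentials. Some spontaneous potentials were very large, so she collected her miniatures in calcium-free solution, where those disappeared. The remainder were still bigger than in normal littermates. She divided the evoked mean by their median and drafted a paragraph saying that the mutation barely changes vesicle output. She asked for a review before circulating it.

When a nerve usually fails to release anything, its occasional successes are mostly single vesicles. At 80% failures, Poisson statistics put that share near 90%. Spontaneous events carry no such assurance. At hyperexcitable fly synapses they can stay enlarged after calcium removal or tetrodotoxin, probably because vesicles fuse together, and the median stays high too. If that happens here, her denominator could be hiding a real increase in output.

The evidence is indirect and may not carry over to mice, so she should test it as follows.

1. Obtain the mean evoked amplitude, V, at working calcium.
2. With no tetrodotoxin present, reduce calcium until roughly four stimuli in five fail. Find this concentration separately for mutants and littermates. This matters most, because a solution that suits littermates may leave mutants releasing several vesicles at once.
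3. Give several hundred stimuli, well above nerve threshold, to gather about 100 successes. Accept only responses at the expected latency.
4. Plot their amplitudes and read quantal size, q, from the center of the first peak above the failures. Averaging all successes would include multiples.
5. Compute m_low = ln(trials/failures), which describes only that solution. The mean response, with failures entered as zero, divided by m_low should be near q. A larger value suggests that vesicles are not released independently.
6. Reduce calcium again. Failures should rise and large responses should thin out without the first peak moving.
7. Estimate working output as m = V/[q(1 − V/D)], where D is reversal minus resting potential. This correction for nonlinear summation is approximate, and resting potential and input resistance must be comparable across solutions.

A first peak matching littermate miniatures would favor multivesicular spontaneous release, and her paragraph would need revising. A peak matching her enlarged miniatures would indicate bigger quanta and support the ordinary ratio.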